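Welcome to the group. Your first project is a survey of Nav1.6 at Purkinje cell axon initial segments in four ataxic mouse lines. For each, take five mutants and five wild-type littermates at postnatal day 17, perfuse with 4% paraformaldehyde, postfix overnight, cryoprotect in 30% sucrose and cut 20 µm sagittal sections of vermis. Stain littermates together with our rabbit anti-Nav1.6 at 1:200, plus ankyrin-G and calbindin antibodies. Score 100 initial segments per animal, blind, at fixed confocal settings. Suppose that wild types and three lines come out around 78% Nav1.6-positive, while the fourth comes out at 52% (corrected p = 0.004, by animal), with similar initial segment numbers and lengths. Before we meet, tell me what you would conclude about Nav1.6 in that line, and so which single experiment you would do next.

The tempting reading is that a third of the normally positive Purkinje cells have lost Nav1.6. The difference itself looks sound: you scored blind, stained littermates together and tested by animal. Similar numbers and lengths also argue against missing or shrunken initial segments.

But why are wild types only 78% positive? By day 17, essentially every Purkinje initial segment should carry Nav1.6. Immaturity might contribute, but it would have to leave one cell in five without its main sodium channel at an age when these cells fire briskly. Sectioning is a poor explanation too, since you score segments already identified by ankyrin-G. More likely we are missing channel that is present. Sodium channel staining at the initial segment is very sensitive to fixation, and overnight postfixation could push much of it close to the detection limit. Those 22 missing points are nearly as large as your 26 point effect.

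How little change would then produce your result? If intensities are roughly normal with similar spread, 78% positive puts the mean 0.77 standard deviations above threshold, and 52% puts it 0.05 above. Assuming a standard deviation of 30% of the wild-type mean, dimming of only about 22% would do it, without any cell losing the channel. That could reflect modestly lower density, delayed maturation or greater epitope masking in an altered scaffold. True loss from a subset also fits, and these counts cannot separate the possibilities.

That makes a mechanistic experiment premature. A cerebellar blot would swamp these segments with channel from elsewhere, and altered firing in an ataxic mouse could have many causes.

I would conclude, confidently, only that Nav1.6 immunoreactivity is reduced in this line under our conditions. Next, repeat the staining in new day 17 mutants and littermates with light fixation, say 1% paraformaldehyde and minimal postfixation, measuring Nav1.6 intensity continuously within each ankyrin-G outline. Require wild types to approach 100% positive before interpreting it. A persistent negative population would support loss from some cells, a downward shift would support less channel per segment, and no difference would point to masking.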